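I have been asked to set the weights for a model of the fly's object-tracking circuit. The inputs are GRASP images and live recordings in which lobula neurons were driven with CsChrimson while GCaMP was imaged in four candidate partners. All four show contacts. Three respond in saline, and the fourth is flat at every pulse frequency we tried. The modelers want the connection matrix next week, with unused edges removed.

I can't delete the fourth edge yet, because inhibition in an intact brain can hide a whole response, whatever the pulse pattern. I'll bathe the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, then repeat the stimulation under the drugs while imaging the contacted dendrites. I'll also try 300 µM picrotoxin in that mixture. Disinhibition releases spontaneous activity, so I need stimulus-locked responses that are absent in identically drugged flies lacking retinal. If they appear, the edge is functional but suppressed in saline. Otherwise I'll mark its weight as unknown.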